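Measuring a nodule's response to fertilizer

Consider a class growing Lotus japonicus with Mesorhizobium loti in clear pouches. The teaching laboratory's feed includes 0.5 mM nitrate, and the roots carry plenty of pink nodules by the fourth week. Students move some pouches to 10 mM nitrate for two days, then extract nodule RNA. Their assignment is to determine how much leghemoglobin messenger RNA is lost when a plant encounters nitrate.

Pink nodules do not guarantee an unrepressed baseline. A feed mild enough to allow nodulation can still halve a leghemoglobin transcript, in which case a true tenfold drop would appear fivefold. The class should therefore use nitrogen-free feed from inoculation onward, then divide the pouches among 0, 0.5 and 10 mM nitrate for two days. Dividing normalized expression in the zero group by that at each dose gives the full repression. How weeks of low nitrate compare with two days is unsettled, and pouches left on the original feed would show this.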